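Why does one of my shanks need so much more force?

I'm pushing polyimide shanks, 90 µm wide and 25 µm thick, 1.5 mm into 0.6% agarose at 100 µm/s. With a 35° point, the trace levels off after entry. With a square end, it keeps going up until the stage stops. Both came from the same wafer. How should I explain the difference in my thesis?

Film the cracks first, using DiI at 2 mg/mL in ethanol. Your pointed shank probably slices a straight path, which takes almost constant force. The square end probably makes cone-shaped cracks and packs gel ahead of itself, which can give a slope tens of times steeper or more.

The trace alone can't prove that, because friction can account for most of a probe's load. Measure force while pulling out, too, since substantial resistance suggests friction or adhesion. Labs get mixed results here, so confirm the explanation on both shanks before writing it up.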